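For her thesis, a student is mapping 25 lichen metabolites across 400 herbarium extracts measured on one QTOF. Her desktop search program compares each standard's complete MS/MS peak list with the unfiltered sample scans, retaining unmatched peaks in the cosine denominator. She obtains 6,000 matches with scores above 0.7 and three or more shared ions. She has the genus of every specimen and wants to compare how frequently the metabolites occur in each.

Question 1. When would a search score need recalculating before matches are counted?

Answer. It needs recalculating when it was obtained from simplified spectra, as in a fast indexed repository search. Simplification can remove evidence against a match, so many hits may fall below the cutoff once all peaks are considered. In that case, each hit must be scored again on its raw spectrum.

Question 2. Does this student need that extra pass?

Answer. She does not. Her program uses unfiltered scans, and unmatched peaks already reduce its scores. The reported value is the raw cosine, so she can use her 6,000 matches as they stand.

Question 3. How should she make and interpret the comparison?

Answer. She should attach the genus labels, count each extract once per metabolite, and plot the proportion of positive extracts within each genus. These are putative detections, since isomers can give similar spectra. She should confirm the important ones with standards under the same conditions, for instance by retention times agreeing within 0.1 minutes, and avoid treating missing matches as proof of absence.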